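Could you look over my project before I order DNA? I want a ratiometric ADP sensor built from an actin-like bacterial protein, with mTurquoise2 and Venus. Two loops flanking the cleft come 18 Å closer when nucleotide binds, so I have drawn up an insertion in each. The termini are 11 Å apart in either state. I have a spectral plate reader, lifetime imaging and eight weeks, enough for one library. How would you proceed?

Spend that library on terminal fusions. Your loops move furthest, but loading both with fluorescent proteins risks a scaffold that cannot fold or close. Neighbouring termini can yield more hits, probably because tethered fluorophores rotate on closure. The comparative evidence is narrow, so save your drawings as a backup.

1. Clone donor–linker–intact scaffold–linker–acceptor with swappable cassettes.
2. Combine native and circularly permuted versions of both colours in every pairing, without picking favourites.
3. Collect full spectra from live bacteria before and after metabolic inhibition, alongside an established sensor. Retain reproducible, opposing peak changes of either sign, and discard mere brightening or dimming.
4. On the hits, test three, five and seven residues in each linker independently.
5. Verify reversible transfer by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone).
6. Titrate purified protein with ADP, ATP and mixtures. Inhibition changes both nucleotides, and fusion can shift selectivity enough for millimolar cellular ATP to mask ADP.

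Finally, calibrate in the compartment you will image before reporting any concentrations.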